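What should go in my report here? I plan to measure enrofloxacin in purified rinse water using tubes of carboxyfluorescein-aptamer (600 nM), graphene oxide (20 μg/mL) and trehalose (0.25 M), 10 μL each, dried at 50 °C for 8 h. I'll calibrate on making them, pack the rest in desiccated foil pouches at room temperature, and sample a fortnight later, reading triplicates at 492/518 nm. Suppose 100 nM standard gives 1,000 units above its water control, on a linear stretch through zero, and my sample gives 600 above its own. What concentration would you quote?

Graphene oxide quenches the adsorbed aptamer's fluorescein, and enrofloxacin binding releases the aptamer, restoring fluorescence. Using a calibration from a fortnight earlier requires that response to survive storage. Here it should, because drying in trehalose immobilises the reagents, the desiccant keeps out the moisture that drives degradation, and the foil prevents photobleaching. Two weeks at room temperature is undemanding for DNA and dye kept this way, and your sample's own water control accounts for any shift in background.

The concentration is therefore 100 nM × 600/1,000. I would report **60 nM enrofloxacin, or about 22 μg/L**, as the mean of your triplicates with their standard deviation, assuming that sample and standard were added in the same way.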